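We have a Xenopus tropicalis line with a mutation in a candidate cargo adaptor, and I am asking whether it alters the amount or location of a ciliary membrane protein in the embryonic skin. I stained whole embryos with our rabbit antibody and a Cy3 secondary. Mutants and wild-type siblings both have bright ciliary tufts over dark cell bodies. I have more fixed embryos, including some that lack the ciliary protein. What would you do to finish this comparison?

The usual approach is to measure more Cy3-stained embryos and report normal localization, but that stain cannot reveal a loss from cell bodies that are already blank in wild type. Protein in transit may be below detection in both genotypes, while impaired transport still delivers enough to label the cilia. Make the wild-type cell-body pool visible first, using tyramide amplification.

After the primary incubation, start with these conditions:

1. Give five 30-minute washes in PBS with 0.01% Tween-20.
2. Postfix in 4% paraformaldehyde for 20 minutes, rinse and block again.
3. Add biotinylated anti-rabbit at 1:250 overnight at 4°C, then repeat the washes.
4. Combine avidin and biotinylated peroxidase (Vectastain Elite ABC), each at 1:100 in azide-free block. Let them stand for 20 minutes, then apply for 25 minutes.
5. Give at least four 5-minute washes.
6. Develop for 20 minutes in fluorescent tyramide at 1:50 in prewarmed amplification buffer.
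7. Stop and wash repeatedly with cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20.
8. Mount in antifade and take roughly 0.8 µm confocal sections through entire cells.

Adjust antibody dilution and development time on wild type until the cell bodies clearly exceed background without the reaction plateauing. Then treat every genotype identically. Cytoplasmic signal must drop in your target-deficient embryos, and a no-primary sample will expose secondary binding or endogenous biotin and peroxidase.

Keep a parallel Cy3 set for the cilia and score the two compartments separately. Tyramide is nonlinear and blurs fine puncta, so describe relative differences without claiming fold changes in protein. Support for this approach is qualitative and narrow, so your paired stains will be the test of whether it helps with this target.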